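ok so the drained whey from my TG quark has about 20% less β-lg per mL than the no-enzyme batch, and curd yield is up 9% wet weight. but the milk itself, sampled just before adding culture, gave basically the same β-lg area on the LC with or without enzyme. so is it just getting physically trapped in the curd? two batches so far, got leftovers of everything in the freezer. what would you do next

Probably not just trapping. Holding more whey in the curd raises wet yield, but leaves the concentration in the drained whey about the same. I'd question the milk result first, because cross-linked casein can elute under β-lg and mask a real loss.

The enzyme may also have kept working during fermentation, after you sampled, unless you inactivated it. Or the tighter gel may retain heat-aggregated β-lg. If the milk was strongly heated, the whey holds so little of the total that a 20% drop would barely show in the milk anyway.

Next I'd run milk, whey and curd from both treatments on reducing SDS-PAGE, thawing cold and heating promptly in sample buffer. Trapped or disulfide-linked β-lg returns as monomer, while TG-linked β-lg doesn't. A weaker band in the treated milk points to LC overlap. Equal milk bands but less monomer in curd plus whey suggest cross-linking during fermentation. If the missing monomer turns up in the curd, it's physical retention. Use replicate lanes, as the differences may be small.

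Also rerun both milks as pH 4.6 supernatants for a cleaner soluble β-lg comparison, and measure curd dry matter and protein, since that 9% could be mostly water. On batch three, weigh every fraction and add a sample just before draining so you can balance β-lg in grams.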